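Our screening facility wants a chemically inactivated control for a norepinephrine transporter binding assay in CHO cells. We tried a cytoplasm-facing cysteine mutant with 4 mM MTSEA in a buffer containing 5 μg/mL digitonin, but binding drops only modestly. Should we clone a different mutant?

Test reagent access before cloning. A fully inactivatable mutant can look resistant when too little MTSEA reaches the cytoplasm, even with millimolar amounts outside. Step digitonin from zero through 25 μg/mL and higher, running a five-minute MTSEA dilution series at each step. After washing, score binding against wells exposed to equal detergent alone. Keep the gentlest condition that delivers maximal inhibition and still leaves good specific membrane binding in those reference wells. Change mutants if substantial binding persists once both titrations have flattened, or if detergent destroys binding first.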